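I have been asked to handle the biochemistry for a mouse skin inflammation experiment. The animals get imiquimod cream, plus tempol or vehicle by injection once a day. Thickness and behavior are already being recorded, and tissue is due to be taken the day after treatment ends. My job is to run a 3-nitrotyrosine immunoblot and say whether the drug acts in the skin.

What will that skin still show a day after dosing? Tempol suppresses the nitration signal only briefly. It falls within 30 minutes and rebounds by 24 hours, even in mice that are doing better, so I could miss the entire effect. I need one more injection on the endpoint day, after the thickness and behavior readings. I will stagger tempol and vehicle injections, euthanize each mouse half an hour after its own, and snap-freeze the skin at once. I will report that interval, since the peak and duration of suppression remain unknown.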